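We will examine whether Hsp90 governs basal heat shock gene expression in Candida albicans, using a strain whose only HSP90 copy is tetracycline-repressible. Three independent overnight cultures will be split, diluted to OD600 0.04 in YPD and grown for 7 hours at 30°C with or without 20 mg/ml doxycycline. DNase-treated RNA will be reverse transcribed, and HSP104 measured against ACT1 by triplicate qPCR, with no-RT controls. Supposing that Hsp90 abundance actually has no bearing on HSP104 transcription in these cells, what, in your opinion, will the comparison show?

Let's write down what separates our two flasks. One has less Hsp90, but it also contains doxycycline at 20 mg/ml, which is roughly 40 mM. The usual concentration for repressing this kind of promoter in Candida is around 20 µg/ml, so we are a thousandfold higher.

At the usual dose, we could reasonably expect the drug itself to do little to HSP104. At 40 mM, we can't. Doxycycline binds iron, magnesium and calcium, and would far exceed those metals in YPD. The common hyclate salt would also acidify the medium, some drug may precipitate, and mitochondrial function and growth are likely to suffer badly. HSP104 responds to many stresses, so seven hours of this can change its expression without any involvement of Hsp90.

Would ACT1 cancel the error? It corrects for RNA input only if its own abundance holds steady. Here we would compare growing cells with severely inhibited ones, in which ACT1 message may well fall, and a halving alone would look like twofold HSP104 induction. Splitting the cultures and running no-RT controls won't reveal either problem, because the drug always accompanies the depletion.

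So even if Hsp90 has no bearing on HSP104, we should not expect a ratio of one. The likeliest result is higher HSP104 relative to ACT1 with doxycycline, falsely suggesting that Hsp90 restrains basal expression. We can't predict the size, and severe poisoning could instead give poor RNA and erratic values. We should check whether mg is a slip for µg, use 20 µg/ml, confirm Hsp90 depletion, and treat a parental strain without the repressible allele in parallel. Under our supposition, that corrected comparison should show little or no difference.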